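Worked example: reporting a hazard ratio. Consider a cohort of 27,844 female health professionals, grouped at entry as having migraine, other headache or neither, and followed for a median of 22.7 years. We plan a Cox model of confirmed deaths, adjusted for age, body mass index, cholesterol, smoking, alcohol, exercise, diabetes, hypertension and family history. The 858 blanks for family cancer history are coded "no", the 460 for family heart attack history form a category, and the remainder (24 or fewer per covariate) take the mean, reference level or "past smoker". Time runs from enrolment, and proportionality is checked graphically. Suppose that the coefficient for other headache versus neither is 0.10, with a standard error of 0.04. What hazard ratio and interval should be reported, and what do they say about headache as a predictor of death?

The hazard ratio is exp(0.10) = 1.11, and its 95% interval is exp(0.10 ± 1.96 × 0.04), or 1.02 to 1.20.

Could the filled blanks have weakened the adjustment? They affect about 3% of women for family cancer history, under 2% for family heart attack history and under 0.1% for each other covariate. Many defaults will be correct, and family history predicts total mortality only modestly, so any resulting shift would be negligible beside the standard error.

Report 1.11 (95% interval 1.02–1.20). Women with non-migraine headache had about an 11% higher adjusted death rate than women without headache, making it a weak predictor of death, without establishing a cause.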